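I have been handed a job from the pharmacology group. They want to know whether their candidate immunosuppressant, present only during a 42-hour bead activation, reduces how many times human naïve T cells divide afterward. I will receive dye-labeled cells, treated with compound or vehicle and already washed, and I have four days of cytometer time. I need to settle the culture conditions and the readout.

The compound might alter IL-2 secretion, so I need blockade. But then the cells starve, and my plateau rests on stragglers. I'll therefore put 31.6 U/mL IL-2 in alongside 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab. That overshoots neutralization, yet with CD25 covered it should buy survival without further division.

I'll divide each generation's daily live count by 2^i, use those weights to average generation number i, and compare maxima.

Drug-weakened activation needs revalidation, so both arms get antibodies-only wells. If IL-2 boosts division as well as survival, I'll cut it back.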